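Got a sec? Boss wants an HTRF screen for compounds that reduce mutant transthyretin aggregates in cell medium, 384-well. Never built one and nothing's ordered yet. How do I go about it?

I'd first find an antibody selective for misfolded transthyretin, because the native tetramer will give signal with a pan antibody on both sides. Order it carrier-free, plus terbium and d2 labelling kits, white low-volume plates and recombinant mutant protein. Check that your reader supports HTRF.

Try 16 µL medium plus 4 µL antibodies, titrating around 1 nM donor and 10 nM acceptor. Read 665/620 nm after two hours and overnight. Compare acid-aggregated protein with native tetramer, then confirm that low-serum conditioned medium gives more signal from mutant than wild-type cells. Choose antibodies on that separation, since recombinant aggregates may not predict it. If the signal's too weak, try AlphaLISA.

Pilot with DMSO and tafamidis controls, aiming for Z′ above 0.5, then screen at 10 µM. Counterscreen for viability, total transthyretin and fluorescence interference, since anything blocking secretion will look like a hit.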